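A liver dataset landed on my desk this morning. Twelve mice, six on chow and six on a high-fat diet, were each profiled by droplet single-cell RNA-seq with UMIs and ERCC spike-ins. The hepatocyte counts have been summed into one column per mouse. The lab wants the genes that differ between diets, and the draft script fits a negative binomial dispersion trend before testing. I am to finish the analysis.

I must estimate dispersion from the replicate mice, just as the draft does. A diet effect has to stand out against the differences between animals fed the same food.

Fitted dispersion causes trouble when it serves as a technical baseline for finding variable genes among individual droplets. There, spike-ins can overstate noise, and a fit to cellular genes absorbs the biology being sought, so a depth-adjusted Poisson baseline is the better starting point. Even that has mixed support across labs, and I would check it against a uniform RNA control.

But my columns are mice. Biological variation between them belongs in the null model, and a Poisson test would mistake ordinary animal differences for diet effects. I will go ahead with the usual edgeR analysis.

1. I keep the endogenous genes as raw summed counts, since the ERCCs play no part in this comparison.
2. I remove genes with too few counts using filterByExpr, supplying the diet groups.
3. I calculate TMM normalisation factors to adjust library sizes for composition.
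4. I inspect a multidimensional scaling plot for mislabelled samples, outliers and batch structure.
5. I build a design matrix containing diet, adding processing batch if it varies and is not confounded with diet.
6. I run estimateDisp, which uses variance = μ + φμ², where μ is the expected count and φ is the dispersion.
7. I fit the model with glmQLFit, using robust estimation, and test diet with glmQLFTest.
8. I apply the Benjamini–Hochberg correction and report genes at a 5% false discovery rate, with their fold changes.

Before sending the table, I will check that the trend runs sensibly through the gene-wise dispersions. I will also plot the leading genes mouse by mouse, to make sure that no single animal drives a result. The script's noise model can stay as written.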